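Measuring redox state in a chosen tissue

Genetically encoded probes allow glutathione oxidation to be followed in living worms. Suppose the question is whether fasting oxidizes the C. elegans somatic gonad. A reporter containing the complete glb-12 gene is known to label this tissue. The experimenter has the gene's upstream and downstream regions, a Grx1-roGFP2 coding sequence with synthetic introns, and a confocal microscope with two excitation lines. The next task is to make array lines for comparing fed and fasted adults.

The usual design puts the probe between the two flanks, but this omits the native glb-12 introns, which somatic gonad expression requires. Synthetic introns are no replacement, so even a correct construct can leave the tissue dark. Supply the native ones separately by amplifying three short genomic fragments, spanning intron 1, introns 2 and 3, and intron 4. Purify them and add each at 2–6 ng/µL to the linear probe cassette at 50 ng/µL, along with a marker. No recloning is needed. Measure only animals whose somatic gonad clearly fluoresces.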